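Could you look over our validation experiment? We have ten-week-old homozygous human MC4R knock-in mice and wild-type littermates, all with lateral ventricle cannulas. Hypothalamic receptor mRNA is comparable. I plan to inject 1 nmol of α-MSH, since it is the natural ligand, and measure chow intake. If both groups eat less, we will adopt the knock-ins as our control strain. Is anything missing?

You need a much lower dose. At 1 nmol, α-MSH can suppress feeding fully through a receptor that responds poorly to the mouse's own supply. A deficit visible around 40 pmol can disappear by 200 pmol.

1. Plan on vehicle, 40 pmol and 200 pmol of α-MSH, delivering the peptide as 2 µL of 20 and 100 pmol/µL. The low dose probes sensitivity, while the high dose shows that the animals can respond.
2. Support for those exact amounts is thin, so pilot three- to fivefold steps in littermates. Move the low dose to about the smallest that works reliably, and keep the high dose fivefold above it.
3. Inject two hours before lights-off, record five-hour intake, and divide by each mouse's baseline.
4. Test the genotype-by-dose interaction. Significance in just one genotype does not demonstrate a difference.
5. Read a deficit at the low dose alone as reduced sensitivity. If knock-ins fail at both, try melanotan II and examine trafficking. If every response is maximal, reduce the doses.

Weigh the mice too, because normal mRNA does not rule out obesity.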